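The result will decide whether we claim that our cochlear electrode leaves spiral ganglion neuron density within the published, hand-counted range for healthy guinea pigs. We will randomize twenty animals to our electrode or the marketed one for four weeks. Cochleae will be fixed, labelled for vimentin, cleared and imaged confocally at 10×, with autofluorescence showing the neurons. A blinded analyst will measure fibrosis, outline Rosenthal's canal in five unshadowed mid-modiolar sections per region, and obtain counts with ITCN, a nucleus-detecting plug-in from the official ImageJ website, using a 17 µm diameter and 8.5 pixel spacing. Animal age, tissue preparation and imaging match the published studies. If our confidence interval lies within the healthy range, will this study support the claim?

Fixation and clearing can shrink tissue and inflate density, but preparation, imaging and animal age match those behind the reference range, so that distortion should be shared. The electrode could hide neurons, but unshadowed sections are used. Randomization and blinding limit bias in allocation and in outlining Rosenthal's canal. Up to the finished images, the comparison looks sound.

The methods diverge when images become counts. The healthy range comes from people recognizing neurons, whereas ITCN finds blobs of a specified size and separation. Here it receives autofluorescence, with no specific nuclear or neuronal label. A 17 µm diameter is plausible for a neuronal cell body, but dim or touching cells may be missed, and glia or background texture may be counted. The spacing also depends on image scale. At one micrometre per pixel, for example, 8.5 pixels is half a cell width, allowing two detections in one unevenly bright neuron. Being on the official ImageJ website does not establish accuracy on these images.

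Such errors might largely cancel between the two electrode groups, because both pass through the same counter. They cannot cancel against an external hand-counted range. If the plug-in overcounted by a quarter, a cochlea that had lost a fifth of its neurons would appear entirely normal. Undercounting could likewise make a harmless electrode look damaging. The confidence interval would reveal neither problem, since it describes sampling variation, and more animals or sections would only narrow it around the biased value.

As planned, the study would not securely support the claim, even with an interval inside the healthy range. The mismatch in counting methods is clear, although the size and direction of any bias are unknown. Have a blinded analyst hand-count a random subset spanning both groups and all regions, using the reference counting rules, and calibrate ITCN against those counts. The claim becomes defensible if the interval still lies within the range after allowing for the measured bias and its uncertainty.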